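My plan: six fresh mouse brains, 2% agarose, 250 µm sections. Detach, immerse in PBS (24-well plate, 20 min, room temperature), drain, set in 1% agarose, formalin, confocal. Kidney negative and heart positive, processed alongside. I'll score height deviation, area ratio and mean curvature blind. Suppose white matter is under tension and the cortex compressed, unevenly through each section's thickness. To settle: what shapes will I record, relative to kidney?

The brain sections should be curled, cupped or saddle-shaped, often with wavy cortical edges, while kidney stays nearly flat. Brain will have greater height deviation, greater absolute mean curvature and a ratio of surface to projected area further above 1. Heart should also deform clearly.

Once a section is freed from the agarose, the stretched white matter shortens and the compressed cortex expands. Because these changes are uneven through the thickness, one face becomes longer than the other, and the section bends with its concave side toward the face that contracts more. An expanding rim attached to a contracting interior also tends to ripple. The exact shape will vary with the anatomy in each section.

Could buoyancy bend such soft slices instead? Tissue is only roughly 4% denser than PBS, so the liquid supports nearly all of its weight, leaving an almost uniform downward load of roughly 0.1 Pa. That can make a long raised edge sag and reduce its height, but it cannot curl a stress-free slice resting on a flat well bottom. It is also poor at removing local bends and ripples, because sag falls steeply as the unsupported span shortens. Kidney has a similar density and experiences much the same load. Immersion therefore lets the stress-driven shape emerge, and the 1% agarose holds it for fixation and imaging.

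The blind scores should place brain above kidney on all three measures.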